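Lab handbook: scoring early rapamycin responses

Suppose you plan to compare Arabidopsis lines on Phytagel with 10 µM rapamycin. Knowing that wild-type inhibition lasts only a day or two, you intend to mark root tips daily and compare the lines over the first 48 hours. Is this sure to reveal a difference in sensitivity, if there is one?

No, an early window is only the first thing to try.

1. Divide each day's growth on drug by that line's same-day solvent growth, because this exposes inhibition that totals dilute.
2. Inspect every line's curve, because its timing may differ from wild type's. Sustained inhibition can be scored by totals.
3. Repeat the run, because the dip must be large and reproducible enough to separate lines.
4. If it is, choose one window while the drug acts, so that lines are compared equally, and report differences as early responses.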